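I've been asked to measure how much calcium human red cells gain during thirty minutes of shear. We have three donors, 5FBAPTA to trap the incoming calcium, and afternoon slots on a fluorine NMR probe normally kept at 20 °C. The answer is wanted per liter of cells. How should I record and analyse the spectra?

I'll be building a total from whichever forms give visible peaks, and a molecule's partners can hide it from a detector. An antibody to hydroxymethylcytosine, for unknown reasons, can barely bind that DNA base when the opposite strand's cytosine is unmodified.

My chelator's troublesome partner is probably hemoglobin. Some calcium complex appears to bind protein, and its peak flattens out at 20 °C. Counting just two peaks would lose roughly a third of the trapped calcium, though that share is too uncertain to use as a correction.

So I'll wash in calcium-free saline, lyse by freeze-thawing and take relaxed spectra at 37 °C. I'll fit free chelator at 0 ppm and count both the 5.8 ppm peak and the broad one near 7.3 as calcium-bound. Their share of all three areas, times total chelator per liter of cells, gives the calcium content, from which I'll subtract the starting value.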